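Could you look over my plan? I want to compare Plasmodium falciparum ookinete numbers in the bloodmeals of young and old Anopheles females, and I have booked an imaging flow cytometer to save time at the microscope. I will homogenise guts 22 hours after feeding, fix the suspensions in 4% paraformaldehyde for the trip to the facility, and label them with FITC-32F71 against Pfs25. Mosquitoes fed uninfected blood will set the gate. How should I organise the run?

Test the fixation before using that booking. Clone 32F71 apparently fails to recognise paraformaldehyde-fixed ookinetes, so a cytometer could report an empty gate from a rich bloodmeal. Your uninfected samples would look blank whether the antibody worked or not.

1. Divide homogenate from a known infected batch into three portions, and do the same with uninfected material.
2. Stain one unfixed in PBS without detergent, starting at 30 minutes at room temperature and titrating the antibody. Examine it within containment.
3. Put the second through your exact paraformaldehyde procedure.
4. Air-dry the third on coated slides, fix it in ice-cold acetone for two minutes and stain it.

If ookinetes disappear only from the second portion, answer your age question by counting acetone-fixed smears, using the same fraction of each gut. If you need the cytometer, validate another Pfs25 antibody or staining before fixation in the same way. Shorter fixation cannot be assumed safe.

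Keep mosquitoes of both ages until day 10. Plentiful oocysts after an empty gate mean detection failed.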